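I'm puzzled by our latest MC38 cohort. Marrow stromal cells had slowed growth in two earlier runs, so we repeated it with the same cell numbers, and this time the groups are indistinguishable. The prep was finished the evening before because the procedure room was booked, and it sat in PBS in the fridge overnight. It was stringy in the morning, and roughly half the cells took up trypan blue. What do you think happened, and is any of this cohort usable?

The night in PBS almost certainly damaged the prep. Half the cells were dead, and the stringiness was DNA released from them. That could erase the effect in three ways, likeliest first:

1. The mice got too few functional stromal cells, since even the survivors would have been stressed.
2. Clumps made dosing uneven, which would show as more scatter than in your earlier runs.
3. Dead material altered the local immune response, or supported tumor growth.

Overlay the growth curves from all three runs. If the controls match and only the stromal group has shifted, failed stroma fits. If the MC38 cells were also stored and the controls lag, both arms are compromised.

This cohort can't tell you whether healthy stroma slows growth, and it doesn't overturn the earlier results. Report it as a technical failure based on prep viability. Controls given fresh MC38 still provide useful growth data, and the rest can supply tissue for working up stains.

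For the repeat, book the room first, harvest that day, keep the cells on ice and inject within about an hour, requiring at least 85 to 90% viability. If the room falls through, leave or replate the cells in complete medium, or postpone harvesting the marrow. Should a healthy prep also do nothing, compare stromal passage and donor with the earlier runs.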